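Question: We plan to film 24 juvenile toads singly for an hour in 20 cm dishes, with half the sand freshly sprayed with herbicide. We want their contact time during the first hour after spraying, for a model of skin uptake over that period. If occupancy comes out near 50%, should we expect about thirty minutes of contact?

Best answer: Your recording stops early, and an early stop can make a slow response look like none. Some Campylobacter isolates test negative for hydrogen sulfide at three days, yet positive at five. Likewise, toads can divide their first hour evenly and still clearly avoid a product over 24 hours, however densely you sample that hour.

The error arises, though, only when the short window is made to speak for a longer one. Your model covers exactly the hour you film. The toads may well retreat to clean sand later, but that cannot undo contact already made. So yes, 50% would mean about thirty minutes on average. Run the one-hour test and use each toad's measured time.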